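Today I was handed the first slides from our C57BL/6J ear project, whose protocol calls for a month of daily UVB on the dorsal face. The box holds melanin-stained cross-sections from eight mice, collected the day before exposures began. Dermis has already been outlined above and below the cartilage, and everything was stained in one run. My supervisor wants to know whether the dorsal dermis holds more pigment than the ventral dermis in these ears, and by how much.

My instinct is to compare the faces within each mouse, so I should consider whether anything rules that out. The comparison becomes misleading after repeated UVB to one face, when dermal melanin on the far side can sink below normal while the total changes little. Treating the far side as untouched then inflates the response, and each face and the sum have to be judged against shams.

These ears were collected before the lamp was ever used. Neither face can have responded to it, and I am being asked about an ordinary anatomical difference. A paired comparison answers that directly, with no extra group required.

I will apply one threshold throughout, measure melanin-positive area per millimeter of ear length, and average the sections to get one dorsal and one ventral value for each mouse. After plotting the eight differences, I will report their mean with a paired confidence interval, using a paired t-test if their distribution looks reasonable. I can then describe the result as the baseline difference between faces.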